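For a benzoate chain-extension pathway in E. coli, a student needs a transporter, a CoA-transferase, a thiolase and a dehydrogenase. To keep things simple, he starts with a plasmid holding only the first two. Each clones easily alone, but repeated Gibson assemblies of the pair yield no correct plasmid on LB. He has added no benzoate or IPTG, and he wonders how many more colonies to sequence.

He should stop screening and assemble all four genes on one plasmid.

1. Why might the pair fail without induction? Leaky promoters and benzoate traces in yeast extract probably let dead-end benzoyl-CoA accumulate, depriving correct clones of free CoA.

2. Why could the bigger plasmid be easier? The thiolase and dehydrogenase make more readily hydrolyzed thioesters, which returns CoA. With so little substrate arriving, even slow enzymes can keep pace.

3. How certain is this explanation? CoA depletion has not been demonstrated directly. Better recovery of the pair on defined medium than on LB would support it.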